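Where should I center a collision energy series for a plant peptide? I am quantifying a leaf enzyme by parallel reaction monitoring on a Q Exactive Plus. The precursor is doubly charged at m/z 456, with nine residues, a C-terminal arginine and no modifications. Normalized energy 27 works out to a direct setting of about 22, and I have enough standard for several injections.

Work upward from the bottom instead of centering it. Set direct collision energy to the minimum, 10, then try 12, 14 and so on until fragment area clearly drops. Such peptides usually perform best at 10-12, so bracketing 22 means using around double what you need, probably destroying useful fragments.

A curve that runs downhill all the way is normal here. Take 10 in that case, and state that the optimum could lie below the available range. This pattern rests on few peptides, so do run the series.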